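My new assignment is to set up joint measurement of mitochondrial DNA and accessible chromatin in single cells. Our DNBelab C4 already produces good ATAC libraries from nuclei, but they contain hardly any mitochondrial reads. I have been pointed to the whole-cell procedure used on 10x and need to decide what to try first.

Keeping cells whole makes sense, since nuclei lose most mtDNA. The part I must change is the formaldehyde, which performs badly on C4, perhaps because crosslinked templates amplify poorly in its droplets. I will instead give washed cells 10 minutes on ice in 1 mL of cold absolute methanol, then rinse, permeabilize and tagment. That should take mitochondrial fragments from a small minority to around half or better, and sharpen transcription start site enrichment. With so little evidence across cell types, I will confirm both gains before scaling up.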